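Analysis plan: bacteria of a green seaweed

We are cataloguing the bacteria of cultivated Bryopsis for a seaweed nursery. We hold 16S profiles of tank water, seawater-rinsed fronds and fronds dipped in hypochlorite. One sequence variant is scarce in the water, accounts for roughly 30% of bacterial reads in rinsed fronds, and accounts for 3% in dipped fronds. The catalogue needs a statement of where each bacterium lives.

We will list this variant as "closely associated, location unresolved" and give both frond percentages. Its enrichment over tank water supports association. Its decline cannot justify "epibiont," because an internal bacterium can fall just as far, possibly through bleach damage to DNA inside the host or removal of an abundant extracellular stage. Surface bacteria decline too. Evidence for this caution is thin, and seaweeds may behave differently, so we will assign a location only after taxon-specific fluorescence in situ hybridization, using an antisense control and orthogonal confocal views.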